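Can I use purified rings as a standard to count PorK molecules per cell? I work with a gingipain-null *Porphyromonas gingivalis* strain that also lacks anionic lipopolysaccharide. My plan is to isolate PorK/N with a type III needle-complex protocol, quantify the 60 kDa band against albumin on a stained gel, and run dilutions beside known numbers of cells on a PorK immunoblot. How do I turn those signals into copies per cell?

Divide the PorK mass read from your standard curve by its molar mass, multiply by Avogadro's number, and divide by the cells loaded. Your proposed standard would inflate that answer, though. With lysozyme used before lysis, this strain's ring fraction consists mainly of OmpA-like proteins, some running near 60 kDa. You would credit their stain to PorK, while the antibody would detect only the real thing.

Make the standard by lysing in 1% dodecyl maltoside (DDM) first. Clarify, then spin the supernatant at 142,000 × g for 40 min. Suspend the pellet in 50 mM Tris pH 7.5 containing 500 mM NaCl, 5 mM EDTA, 1% DDM and protease inhibitors. Add lysozyme to 0.5 mg/mL, hold at 37 °C for 15 min, and pellet the same way again before your CsCl gradient. After that digest and wash, PorK and PorN are the major proteins.

Have mass spectrometry confirm that the 60 kDa band is essentially PorK, and then build your curve from that batch, within the blot's linear range.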